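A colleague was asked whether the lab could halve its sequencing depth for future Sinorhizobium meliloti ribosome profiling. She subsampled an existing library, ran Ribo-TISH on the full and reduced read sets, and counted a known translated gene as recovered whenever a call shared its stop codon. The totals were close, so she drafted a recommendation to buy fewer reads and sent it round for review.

These totals cannot yet justify the saving. Ribo-TISH often reports short pieces of bacterial genes that retain the stop, so both depths could be recovering few complete genes. Rescore each run, requiring a same-strand call and gene to cover at least 70% of each other (`bedtools intersect -u -s -f 0.7 -r -a genes.bed -b run.bed`). Divide matched genes by all known translated genes, then repeat at 1% and 90%. If recovery plunges as the cutoff rises, confirm fragments in a browser and redo the depth comparison with a caller that predicts full-length ORFs.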